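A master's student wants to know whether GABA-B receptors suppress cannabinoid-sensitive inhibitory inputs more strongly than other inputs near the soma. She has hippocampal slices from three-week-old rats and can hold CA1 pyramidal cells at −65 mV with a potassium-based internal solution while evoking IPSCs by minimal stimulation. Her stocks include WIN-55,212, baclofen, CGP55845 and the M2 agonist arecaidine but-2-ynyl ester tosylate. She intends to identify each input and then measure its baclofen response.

**1. The usual approach is to apply WIN for at least ten minutes, which leaves no clean baseline for baclofen. Why, and what can she change?**

WIN is lipophilic and lingers after long exposures, while reversal with an antagonist leaves CB1 receptors occupied. However, identification does not require steady-state suppression. A brief pulse in a fast-flowing bath can wear off with washing alone, probably because the tissue takes up little drug.

**2. What should she do at the rig?**

She should perfuse submerged 300 µm slices at 10-12 ml/min and about 32 °C, block ionotropic glutamate receptors, and stimulate just above threshold every 10 seconds for a five-minute baseline.

The decisive step is to apply 1 µM WIN for two minutes and then stop. Sensitive inputs drop by roughly 40%, with much scatter, so she should average the dip, including failures, and compare it with baseline periods of equal duration. She then washes for about five minutes without a CB1 antagonist. Unless the mean returns stably to its baseline range, she must wash longer or discard the cell.

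Next comes 10 µM baclofen for five minutes, measured over minutes 3-5. An outward current of roughly 90 pA confirms delivery. She replaces baclofen with 5 µM CGP55845, where recovery argues against rundown. Finally, she tests WIN-insensitive inputs with the M2 agonist at 10 µM, which should roughly halve putative parvalbumin inputs.

**3. How far can she trust the procedure?**

Support for the washout is thin, so she should retain the pulse length and flow. Slower perfusion, cooler or thicker slices, an interface chamber, or longer or repeated exposures all call for pilot recordings. If recovery fails, she can give WIN last or screen with depolarization-induced suppression of inhibition. Recovery does not prove that every receptor is vacant, so questions about receptor interactions require baclofen-first controls. The dip also probably underestimates maximal CB1 inhibition and serves only to classify.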